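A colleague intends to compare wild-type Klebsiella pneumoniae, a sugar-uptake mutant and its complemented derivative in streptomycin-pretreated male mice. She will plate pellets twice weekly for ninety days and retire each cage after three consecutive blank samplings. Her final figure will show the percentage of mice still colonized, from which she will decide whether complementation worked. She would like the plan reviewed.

Retiring those cages would discard the evidence she needs. In this model, bacteria can remain inside for two to three months after pellets turn negative, and a complemented mutant missing from feces can match wild-type gut loads. She should keep every mouse to day ninety, then plate proximal intestinal, ileal, cecal and colonic contents separately on her usual selective agar. Each segment needs a load, a detection limit and a fraction of positive mice. I recommend judging internal rescue from those results and giving shedding duration its own panel.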